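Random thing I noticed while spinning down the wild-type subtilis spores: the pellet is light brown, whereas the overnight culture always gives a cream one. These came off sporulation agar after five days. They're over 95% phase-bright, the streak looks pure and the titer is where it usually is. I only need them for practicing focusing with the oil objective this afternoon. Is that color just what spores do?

Yes, light brown is normal for B. subtilis spores. They make a melanin-like pigment in the coat, largely through the laccase CotA, which helps protect them against UV and peroxide. Your overnight culture is mostly vegetative cells, which lack that pigment and so pellet cream. Five days on sporulation agar gives the color plenty of time to develop, and with your phase-brightness, streak and titer, there is nothing more to check.

For this afternoon:

1. Dilute a little in water until it is just cloudy, and vortex well to break up clumps.
2. Put about 2 µL on a thin 1% agarose pad and add a coverslip. This holds the spores still in one plane, although a thin wet mount will also do.
3. Find the focal plane at low power using the edge of the pad or a bubble, then add oil and switch to 100× with the matching phase ring.
4. Use fine focus to look for bright ovals a little over 1 µm long with dark outlines. They won't look brown individually.

If you use a dry 40× on the way up, avoid swinging it back through the oil.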